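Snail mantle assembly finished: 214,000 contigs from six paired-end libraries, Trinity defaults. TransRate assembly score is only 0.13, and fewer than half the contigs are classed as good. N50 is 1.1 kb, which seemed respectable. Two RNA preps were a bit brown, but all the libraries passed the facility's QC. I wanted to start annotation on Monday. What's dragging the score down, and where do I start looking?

My best bet is a large tail of fragmented, redundant and barely covered contigs, which is common when several heterozygous snails are assembled together. N50 won't reveal that. The score is the geometric mean of the contig scores multiplied by the proportion of read pairs mapping well, so first see which part is low.

Confirm that TransRate received the same trimmed, correctly paired reads from all six libraries, then plot the four score components in contigs.csv. Low sCcov suggests poorly supported or redundant contigs, low sCord suggests fragmentation or misjoins, low sCnuc suggests collapsed alleles or paralogues, and low sCseg suggests chimeras. For redundancy, run cd-hit-est at 95% identity and rescore. For fragmentation or chimeras, try rnaSPAdes.

Next, map each library separately with Bowtie2, expecting roughly 80% or better. The brown colour is probably mantle pigment, which can inhibit reverse transcription, but I'd only reassemble without those two if they stand out for poor mapping, high duplication or short inserts. If all six map poorly, check adapter trimming and mate pairing.

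Run BUSCO too. With metazoan completeness around 90% and good mapping, start annotating on Monday. Keep the rejected contigs searchable, because repetitive shell matrix transcripts can score badly despite being real.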